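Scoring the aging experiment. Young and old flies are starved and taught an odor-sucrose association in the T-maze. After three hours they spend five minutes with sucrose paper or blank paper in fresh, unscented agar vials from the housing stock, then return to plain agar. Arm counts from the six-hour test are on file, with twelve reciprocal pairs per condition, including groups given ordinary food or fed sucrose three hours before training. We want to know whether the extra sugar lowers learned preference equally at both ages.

An unchanged score can mislead when the sugar was offered in maze tubes or together with a novel odor, since either leaves an otherwise susceptible memory intact. Here it was offered in unscented housing vials, which allow the effect whether training took place in a maze or in vials. Nothing needs repeating, and the standard comparison applies.

1. For each set, take the number of flies in the rewarded-odor arm, subtract the number in the opposite arm, and divide by the total. This puts groups of different sizes on one scale.
2. Average each reciprocal pair into a single replicate. Doing so cancels unlearned odor preferences and avoids treating individual flies as independent observations.
3. Check that the blank-paper groups score above zero at both ages. Flies must express a memory before a treatment can measurably reduce it.
4. Compare the ordinary-food and pre-fed groups with the blank-paper groups. Their scores should be similar, and a decline would suggest that reduced hunger is contributing.
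5. Within each age, subtract the mean sucrose score from the mean blank-paper score and give a confidence interval. This estimates how much preference the sugar removed.
6. Fit a two-way analysis of variance with age, treatment and their interaction. The interaction answers the question, whereas significance at only one age does not. Show the baseline scores too, because a weaker memory has less room to fall.
7. Read the outcome at face value. If young flies decline while old flies show a narrow interval around no change, and the interaction supports the difference, report that old flies are less susceptible under these conditions.
8. Word any decline as reduced expression of sucrose memory at six hours. Behavior alone does not reveal whether the stored association is gone, and these data say nothing about other rewards or later times.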